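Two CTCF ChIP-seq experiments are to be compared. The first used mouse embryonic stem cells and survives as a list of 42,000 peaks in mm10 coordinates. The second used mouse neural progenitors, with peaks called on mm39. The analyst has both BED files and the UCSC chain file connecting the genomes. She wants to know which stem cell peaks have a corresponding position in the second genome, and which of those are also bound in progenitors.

A chain file holds only the matches that one alignment pipeline found and kept. What a liftOver failure means therefore depends on how hard those matches were to find.

Suppose two genomes have diverged as far as human and mouse. Substitutions, insertions and deletions leave many orthologous regions only faintly similar. Whether such a region is recovered depends on anchoring and filtering rules, so independent pipelines miss different regions, and no liftOver threshold restores what the chains omit.

It follows that, at such distances, a peak should be called non-alignable only when both the chains and an independently built multispecies alignment fail. If they place A and B of N peaks, with C in common, their union holds A + B − C. The non-alignable fraction is then 1 − (A + B − C)/N.

Here, however, mm10 and mm39 are both assemblies of the mouse genome. Corresponding sequence is identical almost everywhere, so the faint similarity on which the argument depends is absent. A second source would add almost nothing, B − C would be near zero, and the expression reduces to 1 − A/N. Ordinary liftOver is the right tool.

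1. Convert the stem cell peaks with the mm10-to-mm39 chains, keeping the default minMatch of 0.95.
2. Count the failures and read their reasons in the unmapped file. Expect few, mostly where the assembly was revised. If there are many, check the chain direction, source assembly and chromosome names.
3. Report those peaks as not converted and set them aside, without giving them any evolutionary meaning.
4. Intersect the converted peaks with the progenitor peaks.
5. Divide the number of converted peaks that overlap a progenitor peak by the total converted to obtain the shared fraction.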